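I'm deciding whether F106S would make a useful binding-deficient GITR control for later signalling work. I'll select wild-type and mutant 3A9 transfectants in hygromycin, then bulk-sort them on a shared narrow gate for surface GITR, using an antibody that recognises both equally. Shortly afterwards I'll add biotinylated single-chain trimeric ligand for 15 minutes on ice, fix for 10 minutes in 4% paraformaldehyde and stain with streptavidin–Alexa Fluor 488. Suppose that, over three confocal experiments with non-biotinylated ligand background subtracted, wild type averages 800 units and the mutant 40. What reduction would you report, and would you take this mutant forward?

The signal begins with receptor at the cell surface. A mutant that was poorly expressed or retained inside would appear to bind badly, but both populations are sorted through the same narrow gate with an antibody that recognises them equally. Expression would have to diverge about twentyfold shortly after sorting to explain the result, which is implausible. Any lingering sorting antibody would likewise be present on both.

Ligand then binds on ice, where internalisation and shedding are slow. Some may dissociate during washing before fixation holds it in place, and a fast-dissociating mutant would lose more. The assay therefore measures retained ligand and could understate transient binding, but such rapid loss would itself be a binding defect. This limits claims about affinity without undermining the comparison.

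Finally, streptavidin detects biotin on the same ligand after the same fixation, so detection losses should scale both signals alike. The non-biotinylated control removes autofluorescence and streptavidin background. It leaves any nonspecific sticking of biotinylated ligand, but that can account for at most the mutant's 40 units and would make the true defect slightly larger.

The mutant retains 40/800, or 5%, of the wild-type signal, so the result is a 95% reduction in ligand binding under these conditions at matched surface expression. F106S should be taken forward as a binding-deficient control. The signalling experiments should include it with and without ligand at the working dose, since prolonged or multivalent stimulation at 37 °C could reveal some residual activity.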